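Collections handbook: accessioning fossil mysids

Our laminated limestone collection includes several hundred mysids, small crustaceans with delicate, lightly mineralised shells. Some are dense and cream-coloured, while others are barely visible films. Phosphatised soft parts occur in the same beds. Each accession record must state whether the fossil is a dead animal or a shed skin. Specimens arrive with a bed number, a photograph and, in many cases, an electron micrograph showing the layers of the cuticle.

1. Base the assignment on muscle, after confirming that comparable mysids from the same bed routinely preserve it. Muscle establishes a carcass, but its absence indicates a moult only where a carcass would have kept it. Do not substitute the micrographs. Reading intact lamination as a carcass is a practice borrowed from thick-shelled lobsters, and thin-shelled prawn moults can retain even the fine inner laminae. Mysids may do likewise, so lamination alone means "indeterminate".

2. Search the whole body in visible light and under 365 nm ultraviolet, which also reveals nearly transparent skins. Look for the muscle itself, because cuticle glows too.

3. On apparently empty bodies, collect emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Divide each spectrum by its maximum, so that shapes can be compared regardless of brightness. Compare them with known muscle and cuticle from this limestone. Muscle may add a broad band at about 500–700 nm, but that needs confirming locally. A moult should match cuticle at every spot.

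4. Note which parts have separated. A missing carapace with the sternum, limbs and pleon still joined suggests moulting, whereas decay typically goes on to detach the whole cephalothorax from the pleon. Require evidence of quiet water and rapid covering, because exposed corpses also lose carapaces. These patterns come from prawns, so check how your muscle-bearing mysids came apart.

5. Enter "carcass" when muscle is present. Enter "moult" when a well-exposed body lacks the expected muscle, most confidently when the carapace alone is missing. Leave the others indeterminate, and list the evidence so that later users can review it.

6. Test any proposed cuticle character on mysids already sorted this way. The evidence from prawns is limited and supplies no error rate for other animals.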